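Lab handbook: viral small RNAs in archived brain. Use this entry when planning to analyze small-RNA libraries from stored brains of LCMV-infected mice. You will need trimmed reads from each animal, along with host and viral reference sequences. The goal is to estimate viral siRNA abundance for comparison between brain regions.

1. Retain complete segment ends and allow soft-clipping, so terminal reads survive alignment.

2. Flag terminal reads carrying a non-templated 5′ G. With LCMV Armstrong, these peak at 20 nt in spleen, while 21-nt forms in stem-cell TraPR libraries may inflate siRNA totals. Their presence in brain needs checking.

3. Count each animal's 21–23-nt reads with and without them. This exposes their effect, although their origin, whether decay or Dicer cleavage, stays unresolved.

4. Because filtering is unproven, report both counts when the regional comparison changes. Otherwise, keep the ordinary total.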